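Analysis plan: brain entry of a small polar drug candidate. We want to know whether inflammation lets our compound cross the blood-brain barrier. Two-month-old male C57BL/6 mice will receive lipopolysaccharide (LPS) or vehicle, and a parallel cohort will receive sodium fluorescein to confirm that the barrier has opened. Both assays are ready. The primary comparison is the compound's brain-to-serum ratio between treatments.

A hasty negative result could blame the compound when the barrier never opened. One evening LPS injection may give little leak at 3 mg/kg yet kill mice at 5 mg/kg. We will therefore inject 2 mg/kg intraperitoneally, one hour after lights-off, on two consecutive days, and measure entry 24 hours after the second dose. We expect consistent fluorescein leak with negligible mortality. Because results differ among laboratories, we will first confirm survival and increased fluorescein uptake over time-matched controls in a small cohort.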